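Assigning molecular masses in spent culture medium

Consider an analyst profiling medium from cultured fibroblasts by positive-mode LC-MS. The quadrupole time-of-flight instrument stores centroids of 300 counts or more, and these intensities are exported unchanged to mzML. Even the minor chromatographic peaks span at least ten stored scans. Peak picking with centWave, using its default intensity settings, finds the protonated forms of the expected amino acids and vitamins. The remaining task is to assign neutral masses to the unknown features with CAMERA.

CAMERA derives a mass from two or more related ions, so weak companions must survive peak picking. They are at risk when the data contain very small intensity values, as centroided TripleTOF files often do, because centWave's default prefilter rejects any trace with fewer than three points reaching 100. Here, every stored point is at least 300 and the peaks are amply sampled. The prefilter therefore removes none of them, and the existing peak list should be used.

Annotation follows the standard order of `xsAnnotate`, `groupFWHM`, `findIsotopes`, `groupCorr` and `findAdducts` in positive polarity. A second pass without `groupCorr` shows whether the correlation cutoff divides true pairs and needs lowering.

The known medium components serve as controls. Where one lacks its correct mass, the analyst looks for an undetected companion, a split group or a missing adduct rule. Assignments of interest are checked by overlaying extracted ion chromatograms and inspecting mass errors. Features without an annotation remain in the table as provisional [M+H]+ ions.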